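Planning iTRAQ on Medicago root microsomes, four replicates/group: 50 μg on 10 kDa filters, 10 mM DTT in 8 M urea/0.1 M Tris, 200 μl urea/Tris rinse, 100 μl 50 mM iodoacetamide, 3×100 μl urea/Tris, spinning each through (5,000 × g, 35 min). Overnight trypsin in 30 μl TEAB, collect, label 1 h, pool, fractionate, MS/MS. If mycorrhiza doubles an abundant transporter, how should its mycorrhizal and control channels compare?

Let's follow what remains on the filter, since iTRAQ's NHS esters can react with nucleophiles other than our peptides. Suppose each spin leaves roughly 5–10 μl. DTT is rinsed out, quenched by iodoacetamide and washed three more times, so it is effectively gone. Those washes also dilute iodoacetamide a thousandfold or more, so we can dismiss both.

Tris needs a closer look because it is in the last wash. We would carry roughly 0.5–1 μmol into the digest, against about 50–100 nmol of peptide amines and on the order of a micromole of tag. If Tris reacted as readily as peptides do, that would be serious. But its amine sits on a crowded tertiary carbon and is acylated far more slowly, so some lost labelling efficiency is much likelier than failure. Every sample also gets the same washes. To erase a doubling, labelling would have to be consistently half as efficient in the mycorrhizal samples, and nothing here suggests that.

The same residue gives us roughly 1–2 M urea during digestion, which trypsin tolerates. Overnight it may carbamylate some amines, again similarly in both groups. A couple of TEAB rinses before trypsin would cheaply reduce both urea and Tris, and would be particularly worthwhile if the filters drain poorly.

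What doesn't cancel is co-isolation. Unchanged peptides entering the same MS/MS window add reporter signal to all channels. If they supply 20–30% of the control signal, a true ratio of 2 reads as about 1.7–1.8. Fractionation and the transporter's abundance both limit this effect.

So we expect the four mycorrhizal channels to be consistently higher than the four controls for the transporter's unique peptides. After normalisation, the ratio should approach 2:1, probably somewhat compressed to roughly 1.5–1.9.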